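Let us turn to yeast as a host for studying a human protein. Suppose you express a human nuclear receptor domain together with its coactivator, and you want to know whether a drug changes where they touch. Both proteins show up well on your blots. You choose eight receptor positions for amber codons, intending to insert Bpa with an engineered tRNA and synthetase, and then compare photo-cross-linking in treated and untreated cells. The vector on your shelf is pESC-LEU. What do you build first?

You first build a better vector. We tend to treat a marker as just a way to keep a plasmid in cells, but markers were cut from chromosomes, and neighbors came with them. Here the neighbor is a leucine tRNA gene, starting 463 nucleotides before the LEU2 coding sequence, and it is reported to hamper Bpa incorporation badly. With faint cross-links in both cultures, you could overlook the drug's effect entirely.

Why would it interfere? Perhaps the extra tRNA misreads amber codons, or perhaps it hinders the engineered tRNA. The mechanism is unresolved, and the evidence is qualitative and confined to this vector. You can test it yourself with one mutant on each version of the backbone.

So check that HpaI and SfoI cut only in that gene, drop out the piece between them, and rejoin the purified backbone's blunt ends. Sequence across the join and confirm growth without leucine. Then make your eight mutants, and trust negatives only after a known contact cross-links. Whenever you pick up another LEU2 vector, search its sequence for the same passenger.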